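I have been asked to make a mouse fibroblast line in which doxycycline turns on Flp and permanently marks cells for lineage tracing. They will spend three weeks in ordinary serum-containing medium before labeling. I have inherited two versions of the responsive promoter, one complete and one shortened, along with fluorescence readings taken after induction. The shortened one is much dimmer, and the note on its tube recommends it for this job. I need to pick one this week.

Those readings tell me nothing about the three weeks without doxycycline. Shortening a promoter can damage its off state too: yeast GALL is far weaker than GAL1 but leakier in raffinose. I don't know whether mine behave that way, so I'll measure it. Each will drive a stable fluorescent protein from one copy at the same locus, in our actual medium and serum. I'll subtract reporter-free background and divide both uninduced signals by the complete promoter's corrected induced signal. Then I'll take the tightest one that induces adequately and count prematurely marked cells in the final line.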